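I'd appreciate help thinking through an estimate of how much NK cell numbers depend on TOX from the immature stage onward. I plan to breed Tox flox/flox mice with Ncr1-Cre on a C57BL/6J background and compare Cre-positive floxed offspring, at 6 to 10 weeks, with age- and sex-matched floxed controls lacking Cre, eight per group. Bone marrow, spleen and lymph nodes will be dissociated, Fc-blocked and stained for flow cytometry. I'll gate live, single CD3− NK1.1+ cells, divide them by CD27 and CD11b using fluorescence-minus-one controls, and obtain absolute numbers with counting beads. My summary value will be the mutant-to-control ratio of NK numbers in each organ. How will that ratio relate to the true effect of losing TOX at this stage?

I first want to know whether the deletion happens where the question needs it. Ncr1 switches on in immature NK cells, shortly after NK1.1, so this cross leaves earlier progenitors alone and removes Tox at about the intended stage.

My main worry would be cells that escape deletion and keep their TOX. If the true ratio were 0.2 and a tenth of cells escaped, I would expect about 0.28, or somewhat more if the escapers expanded. To make a strong requirement look like none, escape would have to be extensive or compensation nearly complete. The commonly used Ncr1-iCre knock-in recombines efficiently in NK cells, and nothing here suggests that this floxed allele is resistant. Existing protein takes time to disappear, but that should mainly spare the youngest cells, since NK cells persist for weeks. I would check deletion in sorted NK cells, particularly if the ratio is near one, but I would not expect escape to dominate.

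I also wonder what else falls inside the CD3− NK1.1+ gate. It includes ILC1s and early cells that have not yet expressed Ncr1. These are a small minority in spleen, though a larger share in marrow and lymph nodes. They could shift those ratios modestly, but should not conceal a substantial loss of conventional NK cells. Because the gate uses NK1.1, any reduction in surface NKp46 from the Cre knock-in will not make cells drop out of the count.

I therefore expect the ratio to be a fair estimate of how much NK numbers depend on TOX from the NKp46-positive immature stage onward, with any bias probably small and towards one. Spleen should give the cleanest value, and the CD27/CD11b counts will show where any deficit arises. A ratio near one, with deletion confirmed, would mean that TOX is largely dispensable for maintaining numbers after that point, whatever its earlier role.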